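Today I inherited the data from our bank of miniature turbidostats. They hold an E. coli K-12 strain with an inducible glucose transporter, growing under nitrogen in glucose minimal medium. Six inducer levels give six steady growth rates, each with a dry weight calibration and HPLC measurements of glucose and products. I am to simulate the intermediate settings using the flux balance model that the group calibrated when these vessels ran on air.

The calibration was done on air, which means the ATP maintenance terms have absorbed any error in the model's respiratory ATP yield. Total maintenance comes to about 70 mmol/gDW/h in fast aerobic growth. Without oxygen it is about 20 and barely moves with growth rate. If I only shut off oxygen, I will overcharge my fastest cultures roughly threefold and could predict growth a third to a half too low. The slow cultures might look fine, since the error shrinks there and can reverse.

I therefore need a new line, J = NGAM + GAM × μ, where μ is growth rate, NGAM is the non-growth-associated cost and GAM is the growth-associated cost.

1. I will convert the HPLC data to specific rates and set acetate, ethanol and formate aside.
2. For each inducer level, I will close oxygen uptake and fix growth and succinate secretion as measured, using our own biomass composition if we have it.
3. I will adjust J until minimum glucose uptake equals the observed uptake, with the old maintenance terms removed.
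4. I will fit both slope and intercept, accepting a slope near zero. Scaling down the aerobic line would preserve its wrong shape.
5. I will enter the intercept as the maintenance reaction's lower bound and the slope in the biomass reaction, changing ATP, water, ADP, phosphate and protons together. ATP used as a building block stays.

Other labs report mixed results, so I need to see whether the model predicts my three reserved product rates. I will also compare fermentative ATP production with precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus would point to inflated maintenance.

This fit covers restricted glucose uptake. If we later slow growth with a translation inhibitor, I will fit again.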